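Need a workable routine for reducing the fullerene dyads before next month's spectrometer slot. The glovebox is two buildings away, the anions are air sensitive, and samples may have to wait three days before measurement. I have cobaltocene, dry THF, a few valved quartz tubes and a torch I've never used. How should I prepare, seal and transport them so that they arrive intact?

Reduce the dyads in the glovebox, carry them in the valved tubes and leave the torch alone. A good PTFE valve should hold for three days, whereas sealing quartz takes an oxygen-fed flame and practice.

- Dry the tubes overnight at 120 °C with the PTFE plugs removed, and take them into the box warm. Use degassed, inhibitor-free THF stored over activated sieves.
- Make fresh 10 mM cobaltocene (1.9 mg/mL). Sublime it first if it isn't purple-black or leaves a residue.
- Add 8 µL to 0.5 mL of 0.2 mM dyad. This is 0.8 equivalents, which favours the monoanion, and the cobaltocenium formed is EPR silent. If solids appear, dilute or try benzonitrile.
- Fill to about 3 cm with a long pipette, keeping the valve seat dry, then close the valve and cap the side arm. For room-temperature X-band work, use about 2 mm inner diameter because THF absorbs microwaves.
- Carry the tubes upright, wrapped in foil and padded inside an airtight container closed in the box.

Ideally, store them in the glovebox freezer and walk them over on the day. Otherwise, keep the container in a spark-free freezer at about −20 °C. Avoid storing valved tubes in dry ice or liquid nitrogen, since PTFE shrinks and leaks, and condensed gas can burst a tube on warming. For frozen spectra, freeze only the bottom, slowly, just before measuring.

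Rehearse this week with one sample. Follow the fullerene anion band at about 1000 to 1100 nm in a sealed cuvette for three days, and leak-test each tube with dilute sodium benzophenone ketyl, which loses its blue colour if air enters. If the anion fades despite a good seal, prepare it on the day.

If the valves leak or you run short of tubes, ask a glassblower for constricted ones and have them sealed under vacuum after three freeze-pump-thaw cycles, with the solution frozen. Either way, bring a duplicate of your most important sample.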